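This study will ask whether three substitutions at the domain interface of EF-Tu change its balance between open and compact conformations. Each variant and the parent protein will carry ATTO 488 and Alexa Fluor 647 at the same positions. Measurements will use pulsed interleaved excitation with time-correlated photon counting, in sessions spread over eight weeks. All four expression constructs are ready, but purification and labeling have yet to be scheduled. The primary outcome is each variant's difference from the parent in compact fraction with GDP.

**Sample supply.** Primary measurements will use never-frozen protein, labeled in small batches shortly before each session, ideally from recent purifications. Working portions will stay on ice in the dark. Frozen material will serve only as backup.

**Rationale.** Labeling everything once and freezing aliquots would appear to improve consistency. However, thawed EF-Tu with this dye pair can unpredictably contain a population at E = 0.9–1, even after flash-freezing in 25% glycerol. With R₀ = 53 Å, E = 1/[1 + (R/R₀)⁶] predicts about 0.28 for the open state (62 Å) and 0.82 for the compact state (41 Å), so the artifact can merge with the compact peak. An artifact fraction f raises a true fraction p to f + (1 − f)p. One affected tube could therefore pass for a mutation effect.

**Equilibration.** Before each measurement, 0.5–1 µM protein will be incubated with 10 mM nucleotide for two hours at 37 °C. It will then be diluted to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA.

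**References.** Each construct will have its own replicate never-frozen histograms with GDP and GMPPNP, because a substitution may truly increase high FRET.

**Acceptance.** Every session, and every use of a thawed aliquot, will begin with the GDP control. We will select doubly labeled molecules by stoichiometry and calculate the fraction above E = 0.9. An increase over the reference greater than the variation among fresh replicates will trigger new labeling. We will not trim those bursts, since some represent real compact molecules. We will also confirm that GMPPNP reproduces the reference shift toward compact.

**Estimation.** Compact fractions will come from fitted peak areas, using at least three measurements from two purifications per construct.

**Limits.** The artifact's cause, frequency and size are not established, nor is protection by nucleotide. Unfrozen shelf life is unknown, so the controls will determine when batches are replaced.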